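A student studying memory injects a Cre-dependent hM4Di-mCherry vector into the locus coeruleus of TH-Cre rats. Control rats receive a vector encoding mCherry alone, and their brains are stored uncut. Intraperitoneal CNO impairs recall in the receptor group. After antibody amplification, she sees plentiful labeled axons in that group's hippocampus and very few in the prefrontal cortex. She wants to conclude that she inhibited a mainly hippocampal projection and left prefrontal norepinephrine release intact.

**Question 1. What does the sparse prefrontal label establish?**

It establishes that little receptor was detectable there. The tag goes wherever the receptor goes, and some axons may carry too little to see, even after amplification. Systemic CNO acts on cell bodies and can reduce output through those unseen axons. Reading the stain as a projection map can therefore exaggerate specificity, and even "mainly hippocampal" is unsupported.

**Question 2. How should she find out which projections were exposed?**

She should cut the control brains, because unfused mCherry fills axons independently of the receptor. First, she checks that serotype, promoter, titer, volume, coordinates and expression time were comparable. Next, she confirms that both vectors labeled similar cell-body populations, looking for spread into neighboring catecholamine groups. Finally, she stains and images matched hippocampal and prefrontal sections identically.

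If free mCherry extends further, she treats the wider territory as potentially affected, although that does not prove it was inhibited. If both maps favor the hippocampus, preferential targeting is supported. The evidence for such mismatches is qualitative and supplies no correction factor. Trafficking is the probable cause, but expression and injection differences may contribute. Co-expressing a cell-filling reporter of another color would let her check within animals.

**Question 3. What can she write now, and what would stronger claims require?**

She can write, "Receptor staining was dense in hippocampal axons and sparse in the prefrontal cortex. Because the fusion may underreport projections and CNO was systemic, inhibition may have included both outputs."

To attribute the impairment to hippocampus-projecting neurons, she should inject a retrograde Cre-dependent Flp vector into the hippocampus and a Flp-dependent receptor vector into the locus coeruleus, then repeat the recall test. Collaterals of those neurons would remain exposed. To call the prefrontal cortex spared, she must measure norepinephrine release there with and without CNO.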